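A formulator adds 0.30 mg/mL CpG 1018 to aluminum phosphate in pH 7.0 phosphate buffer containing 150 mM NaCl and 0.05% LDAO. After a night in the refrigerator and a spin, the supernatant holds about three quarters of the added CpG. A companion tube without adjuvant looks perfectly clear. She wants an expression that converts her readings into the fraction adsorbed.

Let T be total CpG, B bound CpG and P the amount LDAO removes, apparently by precipitation, even from clear, neutral saline. The supernatant holds S = T − B − P, so 1 − S/T = (B + P)/T. Negative aluminum phosphate should give little B, so suspect P first.

The companion suffers its own loss, leaving C = T − P′. Thus 1 − S/C = (B + P − P′)/(T − P′), which reliably gives B/T only when both losses vanish.

Losses vary between labs, so measure C against an identically processed tube lacking both detergent and aluminum. Lower LDAO until they agree, then remeasure binding.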